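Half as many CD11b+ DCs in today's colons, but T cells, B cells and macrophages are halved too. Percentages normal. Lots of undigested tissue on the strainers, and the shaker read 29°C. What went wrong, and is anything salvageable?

This looks like underdigestion from a cool shaker. Collagenase works considerably more slowly at 29°C, and the missing cells were probably still in the tissue on your strainers. Losing every lineage equally, with normal percentages, points to poor recovery rather than a DC defect.

If that tissue is still moist and only a few hours old, rinse it into fresh, prewarmed enzyme mix, mince it and shake for another 20 to 30 minutes at 37°C. Keep the first harvest on ice in medium with serum. Treat all samples alike, and pool the two harvests if you haven't stained yet. Otherwise, count and stain the second separately and add the totals.

If the tissue is gone, the frequencies and phenotypes are probably usable for comparing groups processed together today, provided viability and event counts are adequate. Check DC subset ratios against earlier runs, since partial digestion can favour easily released cells. Don't report absolute numbers per colon, pool them with other days or apply a correction factor. The cells should also be fine for sorting if you have enough.

Before the next prep, find out whether the shaker was set wrongly, hadn't warmed up or is failing, using a thermometer in a tube of water. Prewarm the medium, add enzyme just before use and angle the tubes so that the pieces move freely, at around 200 rpm. A 37°C water bath with vigorous hand shaking every five to ten minutes is a good substitute. Look at the tubes before filtering, and give them another ten minutes if substantial pieces remain.

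If digestion is still poor at a verified 37°C, suspect EDTA carried over from epithelial stripping, because collagenase needs calcium. Rinse the tissue twice in EDTA-free medium and digest in a calcium-containing one. After that, suspect weak enzyme, particularly with a new lot or old aliquot. Splitting one colon between current and fresh enzyme will settle that without risking an experiment.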